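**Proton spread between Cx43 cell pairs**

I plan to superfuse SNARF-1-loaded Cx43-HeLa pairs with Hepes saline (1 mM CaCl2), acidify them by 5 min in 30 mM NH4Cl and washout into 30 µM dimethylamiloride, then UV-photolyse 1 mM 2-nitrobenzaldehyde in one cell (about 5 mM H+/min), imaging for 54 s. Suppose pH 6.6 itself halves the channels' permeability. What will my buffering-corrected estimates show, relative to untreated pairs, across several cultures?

Protons cross these junctions mainly on mobile buffers, so acidification can alter their apparent spread without gating any channels. The correction handles this provided it uses buffering, including the mobile fraction, appropriate to each pH.

The main alternative cause of closure is calcium, which ammonium exposure can release from stores and protons can displace from binding sites. Substantial uncoupling generally needs a sustained rise to many hundreds of nanomolar or beyond. HeLa cells lack the large calcium stores and strong sodium-calcium exchange of myocytes, dimethylamiloride limits sodium loading, and their pumps remain active. A modest or transient rise is likelier, and would contribute little.

The remaining treatments also look tolerable. Ammonium could shuttle protons, but largely leaves during washout. Hepes stays mostly outside, and SNARF adds little buffering at ordinary loading. Dimethylamiloride absorbs UV, but 30 µM in a shallow bath attenuates it only slightly. Nitrobenzaldehyde, its reactive photoproduct and UV exposure are common to both groups, and exposure is brief. Photolysis does deliver about 4.5 mM acid, lowering pH by roughly 0.1 to 0.3 units with typical buffering and some escape to the neighbour. That could shift the ratio somewhat, but is unlikely to erase a twofold difference.

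The corrected estimates should therefore show acidified pairs at roughly half the permeability of untreated pairs, with scatter from differing junction sizes across cells and cultures. The reduction can reasonably be attributed to pH. BAPTA loading would test calcium independence directly, but the plan stands without it.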